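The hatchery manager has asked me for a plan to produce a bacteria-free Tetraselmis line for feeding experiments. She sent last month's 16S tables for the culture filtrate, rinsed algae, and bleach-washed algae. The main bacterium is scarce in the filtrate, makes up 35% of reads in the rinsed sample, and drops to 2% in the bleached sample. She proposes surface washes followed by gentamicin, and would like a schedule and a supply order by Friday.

I need to see where this bacterium sits before choosing a treatment. I will order a taxon-specific probe and an antisense control for fluorescence in situ hybridization, then inspect orthogonal confocal views of many cells from young and old cultures.

Her plan assumes an external target, since washes act on surfaces and gentamicin generally enters host cells poorly. Yet a fall from 35% to 2% could also come from an internal resident. Bleach might damage its DNA within the alga, or strip away a more numerous extracellular stage. Support for either explanation is slim, but an overlooked internal population could repopulate the line and cost us weeks.

Friday's plan will therefore give both percentages and say "closely associated, location unresolved." While the probes ship, I will check the bacterium's phylogeny and use 18S sequencing to look for another host.

If the signal is confined to the surface, we can proceed with her treatment. If it is also inside, I will isolate single algal cells and screen their descendants for uninfected lines. Either way, I will retest after regrowth without antibiotics.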